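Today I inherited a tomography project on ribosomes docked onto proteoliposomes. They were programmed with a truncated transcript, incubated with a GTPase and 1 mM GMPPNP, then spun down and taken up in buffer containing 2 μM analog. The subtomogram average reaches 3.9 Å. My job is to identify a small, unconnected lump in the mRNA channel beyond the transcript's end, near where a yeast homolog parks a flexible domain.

Borrowing the yeast assignment is tempting, but a domain should be much bulkier. Whatever the imaging method, this empty RNA site was bathed in millimolar nucleotide, and a spin with a nominal 500-fold dilution need not clear it. I will size the lump against an rRNA nucleotide and, if they are comparable, fit GMPPNP first, checking for base stacking and phosphates near basic residues. A convincing fit goes down as a probable leftover from preparation, with no functional claim. Precedent is slim, so I will request a sample without the analog.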